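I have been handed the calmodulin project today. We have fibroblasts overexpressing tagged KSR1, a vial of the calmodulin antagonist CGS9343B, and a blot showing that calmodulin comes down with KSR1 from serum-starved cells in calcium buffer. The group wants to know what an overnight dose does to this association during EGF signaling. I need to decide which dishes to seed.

A band recovered after stimulation shows what the stimulus has left behind. EGF rapidly releases calmodulin from KSR1, and CGS9343B blocks that release without changing resting binding, so my antagonist lane could be the stronger one, even after hours on beads. I'll first sample EGF alone at 0, 1, 5 and 10 minutes. Then I'll run vehicle and drug, with and without EGF, three times, scaling calmodulin/KSR1 to resting vehicle. Stimulated minus resting should approach −1 for release and 0 for blockade. The evidence comes from one overexpressing line, so I'll check endogenous KSR1 too.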